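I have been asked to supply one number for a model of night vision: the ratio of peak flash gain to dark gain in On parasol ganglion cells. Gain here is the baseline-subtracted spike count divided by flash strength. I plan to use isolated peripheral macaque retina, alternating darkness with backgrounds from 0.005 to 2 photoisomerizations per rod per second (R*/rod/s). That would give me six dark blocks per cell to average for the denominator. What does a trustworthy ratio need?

The denominator needs the most thought. On parasol cells in this macaque preparation have a dark gain slightly under the peak near 0.01 R*/rod/s, and the shortfall gets smaller after background light. Five of my six blocks would follow light, so averaging could pull the ratio toward one and understate the very feature the model needs.

How much exposure leaves a lasting change is unsettled, so I'll test my own sequence. In fresh tissue I'll measure dark gain twice, separated by a dark wait as long as the experiment. I'll keep the same two or three flash strengths, since dark responses aren't proportional to strength. Then I'll measure gain at 0.05 R*/rod/s, where it is reproducible, run the backgrounds, and repeat that reference and darkness.

If the reference moves, or dark gain moves before light, I'll wait, retest and drop cells whose shift persists. If everything agrees within trial scatter, I can pool. If only dark gain after light differs, I'll first try recording all dark blocks up front as my denominator, tracking stability at 0.05.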